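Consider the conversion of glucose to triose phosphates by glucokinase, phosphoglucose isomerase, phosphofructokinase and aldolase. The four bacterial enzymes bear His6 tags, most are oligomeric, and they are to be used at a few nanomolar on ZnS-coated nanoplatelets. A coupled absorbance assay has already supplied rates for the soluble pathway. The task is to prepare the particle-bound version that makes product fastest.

Oligomeric tagged enzymes link platelets into clusters that can channel intermediates. Attachment is rapid and strong, so the pipetting sequence is thought to fix the layout. A master mix is convenient but generally gives intermediate flux: loading in pathway order gives more, and loading in reverse gives less.

1. Dispense buffer and platelets.
2. Introduce glucokinase, mix gently, and allow 10 minutes for binding.
3. Do likewise with the isomerase, phosphofructokinase and aldolase, in that sequence.
4. In a parallel tube, precede each enzyme with one quarter of the platelets, spacing all additions by 10 minutes. Such portioning brings an extra gain on quantum dots but remains unproven on platelets.
5. Prepare master-mix and particle-free controls with identical enzyme concentrations.
6. After a common final incubation, supply glucose, cofactors and detection reagents. Measure triplicates without shaking, since agitation weakens channeling.

The ranking rests on limited evidence, and findings differ among laboratories, so let this comparison decide which preparation to adopt. Afterward, titrate platelets at fixed enzyme concentrations. Flux may peak around 1 nM, possibly because larger aggregates precipitate.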